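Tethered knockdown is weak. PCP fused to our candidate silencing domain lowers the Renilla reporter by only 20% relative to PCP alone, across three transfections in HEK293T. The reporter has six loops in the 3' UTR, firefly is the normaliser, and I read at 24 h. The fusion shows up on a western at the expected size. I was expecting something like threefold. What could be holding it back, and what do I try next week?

My first bet is that there is too much reporter for the fusion to silence, with the early readout shrinking the effect further. A western shows that the protein is made, but not that most reporter RNAs carry it. Six loops is normally enough.

Next week, in 24-well plates, try 5 and 25 ng of Renilla plasmid against 25, 100 and 300 ng of fusion, with 25 ng of firefly and empty vector to 500 ng. Read at 24 and 48 hours, since luciferase made before the fusion builds up lingers. If repression improves with time, a PEST-destabilised Renilla should sharpen it.

At one middle dose, include PCP alone, no PCP, a no-loop reporter and a known repressor, such as PCP fused to CNOT7 or the TNRC6 silencing domain. The known repressor is your most useful control, and should give severalfold repression. If it is also weak at every ratio, check the loops by sequencing and confirm that the cassette lies upstream of the poly(A) signal. If it works and yours stays weak, the problem lies with your fusion.

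In that case, the domain may be obstructed, cut too short or in the wrong compartment. Move PCP to the other end, add a flexible linker of 15 to 20 residues, and try wider domain boundaries or the full-length protein. Check localisation by immunofluorescence, and remove any NLS inherited from an imaging construct if the domain should act in the cytoplasm.

Normalisation could also be hiding the effect, so look at your existing raw counts today. If firefly falls with the fusion, the ratio may understate repression, and less fusion plasmid should help. If PCP alone represses, try a matched amount of PCP-GFP as the baseline.

If both orientations and the full-length protein still give 20% while the control works, the domain may simply be weak or need a partner that HEK293T lacks. I would then try a cell type where the protein normally acts.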